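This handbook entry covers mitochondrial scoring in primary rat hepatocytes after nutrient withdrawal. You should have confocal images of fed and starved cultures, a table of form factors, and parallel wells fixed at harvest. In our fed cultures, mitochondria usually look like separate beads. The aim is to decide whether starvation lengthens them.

1. Calculate perimeter²/(4π × area) for fed cells first. Values near 1 are at the minimum, so either lengthening or budding during fission can raise them.
2. View the highest-scoring objects in the raw images, because dumbbells and crowded beads can score like tubules.
3. Obtain transmission electron micrographs from the same harvest. This step matters most, because size reveals the direction of change. Record the maximum Feret diameter, or longest span, of about 100–150 mitochondria per condition across several rats.
4. Compare full distributions and animal means, since sections cut organelles at arbitrary angles. If form factor rose, smaller profiles favor fragmentation, whereas longer profiles with unbroken tubules favor elongation.
5. If you suspect mitophagy, check membrane potential, autophagic flux and mitochondrial mass, because shape cannot establish it.
6. Without size data, record a rise only as "less circular." Evidence for rising scores during fragmentation is limited and comes from macrophages, so steps 3 and 4 must settle the matter for hepatocytes.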